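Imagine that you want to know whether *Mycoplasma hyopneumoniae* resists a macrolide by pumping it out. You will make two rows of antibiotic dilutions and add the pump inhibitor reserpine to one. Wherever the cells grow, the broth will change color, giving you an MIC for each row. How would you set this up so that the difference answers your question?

Choose 5 µg/mL reserpine, and match the solvent across rows. At that level the cells grow normally, yet MICs can still plunge. Add the familiar 20 µg/mL and you inhibit growth before any antibiotic is involved, so you might infer a pump from sickly cultures. We think reserpine does this, though its solvent remains a suspect. These effects are known for one lineage, ATCC 25934, in one medium, so elsewhere test tolerance first. Always include reserpine-only, solvent-only and untreated wells, and read your MICs only if those three turn together.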